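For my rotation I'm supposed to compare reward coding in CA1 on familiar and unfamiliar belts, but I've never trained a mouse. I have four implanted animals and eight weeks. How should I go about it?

Train two mice on each belt, then compare familiar and unfamiliar belts within each mouse. Spend week one getting protocol approval and hands-on teaching from a labmate, checking the windows, and handling the mice for ten minutes daily.

In week two, start water restriction under your lab's protocol, commonly about 1 mL daily, with daily weighing and a floor of 80 to 85% of baseline weight. Build head fixation from five to thirty minutes. Over weeks three and four, reward running with scattered 4 µL drops, then taper to one fixed site. Mice are ready when they run about 40 laps and slow and lick before the reward on three consecutive days. If one won't run, check head height and belt friction first.

Image in weeks five and six, recording about 20 familiar, 20 unfamiliar and 20 familiar laps in the same field. Use fresh cues for each novelty repeat, and practise sham belt swaps beforehand. On each belt, add a block with the reward moved half a lap to separate reward from place coding, and omit it on about 10% of laps to separate anticipation from consumption.

Cells may follow the reward more on a second belt even once it's familiar. Results differ between labs, so check in your mice. Test the first belt before introducing any other, then retest the second after matching the first's training laps. Recovery toward baseline suggests novelty, while persistence suggests belt order or repeated reward moves.

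Keep two weeks for delays and analysis, comparing the fractions of cells active near reward and following it per mouse. If fewer than three run by week four, ask to borrow animals trained on only one belt.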